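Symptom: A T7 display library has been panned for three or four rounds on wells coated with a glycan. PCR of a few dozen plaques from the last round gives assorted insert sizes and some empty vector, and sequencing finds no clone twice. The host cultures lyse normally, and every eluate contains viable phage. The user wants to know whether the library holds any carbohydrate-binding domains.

Likely cause: The selection may simply be unfinished. Net enrichment on glycans can be only 10- to 15-fold per round, even with multivalent display. A binder starting at one in 10⁸ then reaches at most about one in 2,000 after four rounds, which a few dozen plaques will almost always miss.

Remedy: Calculate the total rounds as n = log(target odds / starting odds) / log(E), where odds are f/(1−f) for clone fraction f, and E is enrichment per round, including amplification. Reaching 10% from 10⁻⁸ takes six or seven rounds, so resume from your latest lysate and continue through round eight. Elute with competing sugar, switch between 3% BSA and 5% skim milk every two rounds, and save each pool. Sequence inserts whose sizes recur, then test the purified proteins for binding.

If nothing recurs: The suggested E rests on little evidence. Measure yours by diluting a known binder into insertless phage and following it by plaque PCR. Further rounds cannot recover a clone that its competitors outpace.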